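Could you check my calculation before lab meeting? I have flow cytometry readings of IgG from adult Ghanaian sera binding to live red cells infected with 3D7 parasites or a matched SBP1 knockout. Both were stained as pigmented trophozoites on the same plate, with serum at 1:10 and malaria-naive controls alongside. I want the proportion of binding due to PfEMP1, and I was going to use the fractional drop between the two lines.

Your calculation is the right one. That subtraction goes wrong when the comparison line is a var promoter knock-down, which appears to display residual PfEMP1 and so inflates the share credited to other antigens. Those cells may need mild trypsin before they can serve as a baseline. Yours lack SBP1, which is required to deliver PfEMP1 to the surface, so you already have the preferred baseline and can use it untreated.

For each well, take the geometric mean fluorescence of infected cells minus that of uninfected cells. Retain the sera whose 3D7 signal is more than three standard deviations above the naive mean. Next, remove each line's own naive mean, giving P for 3D7 and B for the knockout. Present (P − B)/P as the PfEMP1 proportion and B/P as the remainder, serum by serum.

At the meeting, mention that losing SBP1 might affect other surface proteins too, which would overstate the PfEMP1 proportion. Label the remainder "other antigens", since this assay cannot tell which ones they are.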